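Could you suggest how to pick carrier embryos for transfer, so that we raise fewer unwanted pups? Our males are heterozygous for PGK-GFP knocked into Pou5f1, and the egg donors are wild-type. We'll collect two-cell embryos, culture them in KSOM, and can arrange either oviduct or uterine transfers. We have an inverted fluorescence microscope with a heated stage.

GFP left over from the egg is the usual concern, but your donors have none to deposit.

What matters more is that your marker sits inside a gene with its own developmental timetable. An inserted promoter can follow that timetable, perhaps through nearby enhancers or chromatin, so an embryo can carry a marker well before showing it. If you sorted on collection, you would throw away carriers as negatives.

Although PGK is called constitutive, its reporter becomes visible around the eight-cell stage at Pou5f1, and only in blastocysts at Sox2, matching each gene's strong zygotic transcription. Each locus needs its own prediction, and yours points to sorting morulae and booking uterine transfers. First, follow one batch individually beside wild-type embryos and genotype them, to confirm that carriers separate cleanly by then. On transfer days, expect about half to be green. If clearly fewer are, culture the dark ones longer and look again before discarding any.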